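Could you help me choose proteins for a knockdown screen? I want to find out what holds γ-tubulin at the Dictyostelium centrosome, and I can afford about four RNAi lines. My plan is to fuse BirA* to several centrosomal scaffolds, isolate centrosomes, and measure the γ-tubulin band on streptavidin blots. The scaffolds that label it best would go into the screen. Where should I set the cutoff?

A cutoff on band strength assumes that close neighbors label well, and here it could remove your best candidates. In isolated Dictyostelium centrosomes, γ-tubulin stays faint when its neighbor CDK5RAP2 carries BirA*. It is faint even when it carries BirA* itself, yet that fusion labels CDK5RAP2 strongly.

Build your shortlist from the other direction as well.

1. Make one more strain, with the same ligase on γ-tubulin, and confirm that the fusion reaches the centrosome.
2. Blot its centrosomes beside those of your scaffold strains and a ligase-only control. Detect biotin with streptavidin, and locate γ-tubulin and each scaffold with antibodies.
3. Keep the new fusion if it labels neighbors, however weak its own band looks.
4. Count a scaffold as nearby if it is labeled above background in a band distinct from the fusion.

A scaffold that fails in both directions remains unconfirmed and needs another method, since both can miss a neighbor. Spend your RNAi lines on scaffolds supported in either direction, and let the knockdowns test which ones anchor γ-tubulin.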